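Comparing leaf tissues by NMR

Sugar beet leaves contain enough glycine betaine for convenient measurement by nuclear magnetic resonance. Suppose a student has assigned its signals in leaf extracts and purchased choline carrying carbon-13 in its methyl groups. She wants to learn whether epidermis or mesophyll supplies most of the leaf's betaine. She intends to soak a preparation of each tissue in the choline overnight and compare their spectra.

Labeled betaine signals arise when cells take up labeled choline, oxidize it and retain the product until extraction. Imported betaine gives identical signals, while lost betaine gives none. Soaking separated tissues therefore tests retention as well as synthesis. Lupin epidermis illustrates the danger, since it makes alkaloids yet loses nearly all of them within hours in medium. Death, export or metabolism could be responsible, so the bath may not hold the missing material. Whether beet behaves similarly must be checked by measuring unlabeled betaine before and after soaking.

The safer design postpones dissection until feeding is over.

1. Place the cut petioles of whole leaves in aqueous labeled choline under normal growth conditions, and give controls unlabeled choline. Establish a tolerated concentration in a pilot.
2. Feed continuously and sample at least three replicates at 0, 6, 10, 18 and 24 hours. NMR may require several leaves per replicate.
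3. Strip the lower epidermis at each harvest, and freeze both fractions at once in liquid nitrogen. If peeling fails, use imaging or laser microdissection with a more sensitive detector.
4. To exclude upper epidermis, fix part of the stripped leaf to a slide upper side down, freeze it on dry ice and scrape away the mesophyll with its veins.
5. Quantify labeled choline and both forms of betaine against an internal standard and tissue mass. In proton spectra, carbon-13 splits the methyl signal into a doublet flanking the unlabeled peak.
6. Calculate percent labeling as 100 × labeled / (labeled + unlabeled), using the controls to correct for natural abundance.

The likely source leads early in both labeled amount and percentage, allowing for differences in stored betaine. The choline measurements show whether that lead could reflect better supply. Because fast transport remains an alternative, confirm the assignment independently, for example through choline monooxygenase expression in freshly separated tissues.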